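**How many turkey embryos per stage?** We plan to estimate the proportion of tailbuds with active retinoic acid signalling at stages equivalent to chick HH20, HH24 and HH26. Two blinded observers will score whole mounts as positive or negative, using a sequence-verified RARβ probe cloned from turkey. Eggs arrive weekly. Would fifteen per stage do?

**Best answer.** People will query cross-species hybridisation, but your probe is from turkey. I'd look at your definition of positive, which requires both signalling and one gene's cooperation. Samples with only the first become false negatives, however many you collect. Reporter cells can likewise miss real α-synuclein aggregation seeds, possibly because the clumps must also outpace cell division.

If RARβ is uncooperative in your tissue, more embryos will just give you a more precise underestimate. In late chick tailbud it stains weakly despite signalling, while Crabp2 detects the activity, perhaps through its different response elements (DR1/DR2 versus DR5).

For turkey that is only a suspicion, so spend the first delivery on a pilot with both probes. Strong trunk staining won't settle it. Culture tailbuds for 24 hours with vehicle or RAR and RXR antagonists, starting at 5 µM, and develop them together. Keep the target whose tailbud staining falls under blockade, then calculate your sample size from its positive rate in untreated embryos.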